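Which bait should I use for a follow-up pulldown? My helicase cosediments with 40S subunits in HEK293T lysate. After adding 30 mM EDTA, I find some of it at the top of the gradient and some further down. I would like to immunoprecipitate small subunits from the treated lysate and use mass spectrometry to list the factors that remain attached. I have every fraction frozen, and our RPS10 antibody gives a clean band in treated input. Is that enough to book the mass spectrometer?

Your proposed bait is a protein that 30 mM EDTA appears to strip almost entirely from human small subunits. An input band shows only that RPS10 is present. The pulldown could recover plenty of it with hardly any subunit, making retained factors look as though they had all fallen off.

Settle this with your frozen fractions first. Map 18S and 28S rRNA separately in the treated and untreated gradients, because subunits unfold somewhat and sediment more slowly without magnesium. Confirm that polysomes and 80S ribosomes collapsed and that the rRNA survived. Then blot every fraction beside input. I would expect full-length RPS10 at the top, clear of 18S, although that expectation rests on qualitative work in one cell line.

Choose a bait that follows 18S after treatment, and verify that it pulls down 18S before booking. Be wary of RPLP0 as a large-subunit control, since it partly detaches. Finally, do not dismiss the helicase at the top as never having been bound, because a true ribosomal protein can land there too.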